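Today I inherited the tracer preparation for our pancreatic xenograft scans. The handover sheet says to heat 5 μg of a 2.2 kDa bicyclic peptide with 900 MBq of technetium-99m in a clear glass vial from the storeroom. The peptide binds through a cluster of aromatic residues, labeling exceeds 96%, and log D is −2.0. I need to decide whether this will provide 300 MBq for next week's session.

Those aromatic residues worry me despite the log D. Untreated glass could leave me under 180 MBq before decay, and labeling yield would never show it. That estimate is weakly established, so I will assay the drained vial and divide decay-corrected withdrawn activity by what went in.

I will repeat this in silanized vials at 5, 15 and 30 μg, seeking dependable recovery. I should not fear modest carrier, because it may occupy sites outside the tumor and improve uptake. Too much competes, so biodistribution will settle my final mass.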